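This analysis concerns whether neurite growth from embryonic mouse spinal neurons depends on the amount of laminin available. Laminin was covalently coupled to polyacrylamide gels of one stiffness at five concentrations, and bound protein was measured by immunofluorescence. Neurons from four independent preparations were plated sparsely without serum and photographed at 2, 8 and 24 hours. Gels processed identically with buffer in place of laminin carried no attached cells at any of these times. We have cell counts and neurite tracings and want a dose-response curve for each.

A concentration series can mislead when the underlying surface supports growth by itself. Glass can do this even in sparse, serum-free, one-day cultures, apparently because cells deposit their own proteins on it. The remedy then is to passivate it with polyethylene glycol and tether oriented protein to anchors of known spacing. Evidence for such masking varies among laboratories, so each system should be judged by its own ligand-free control.

Here, the buffer-treated gels stayed empty through the final time point. There is no background attachment to hide laminin's effect, and we will analyze the existing series in the ordinary way.

1. We will code the images so that the person checking counts and tracings does not know the condition, and apply the same inclusion rules throughout.
2. We will express dose as laminin fluorescence after subtracting the signal from buffer-treated gels. This is a relative measure, so we will not report molecules per µm².
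3. We will calculate attached neurons per mm² and the mean length of the longest neurite per isolated neuron at 24 hours. The fraction of neurons without neurites will be recorded separately.
4. We will average fields within each gel, then gels within each preparation and dose. The preparation is the independent replicate.
5. We will plot attachment and length separately against dose, since one may change gradually while the other shows a threshold. Empty gels contribute a count of zero and no length value.
6. We will fit each response with preparation as a blocking factor, using a saturating curve only if the data support that shape, and inspect the residuals.
7. We will report effect sizes with 95% confidence intervals and show every preparation's values.

A rising curve will be read as dependence on laminin dose. A flat stretch will mean that additional laminin had no detectable effect on that readout over that range.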